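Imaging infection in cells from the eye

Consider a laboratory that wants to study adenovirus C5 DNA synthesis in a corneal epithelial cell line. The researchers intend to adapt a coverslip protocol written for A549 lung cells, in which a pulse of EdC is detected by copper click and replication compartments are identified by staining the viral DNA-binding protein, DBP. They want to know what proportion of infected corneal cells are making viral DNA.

Test the label first. EdC misses replicating adenoviral DNA in HEK293 and HER911 cells, where vinyl-deoxyuridine (VdU) works with the intercalating tetrazine AO-6MT, though not with XFD488-6MT or 5-TAMRA-6MT. Corneal cells might behave likewise. Pulse infected coverslips for 4 hours during replication with 2.5 µM EdC or 50 µM VdU, then fix, immunostain DBP and apply the matching stain. Include no-analog controls and infected, EdC-pulsed A549 cells. If neither analog labels compartments, check infection, timing and staining, then repeat. Keep EdC if it clearly exceeds background. If only VdU labels them while the A549 control stains, adopt VdU.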